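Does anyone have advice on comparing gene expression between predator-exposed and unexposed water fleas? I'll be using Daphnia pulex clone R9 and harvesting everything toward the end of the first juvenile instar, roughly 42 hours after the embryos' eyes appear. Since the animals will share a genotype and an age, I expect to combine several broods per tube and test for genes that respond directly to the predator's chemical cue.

Give each brood its own library. At that age R9 broods fall into two expression groups, probably reflecting molt phase, and the gap exceeds the cue's effect. Pooling would conceal any imbalance between treatments.

Color a principal component plot by treatment and by the premolt genes kkv and nvd1. If these genes track the groups and their levels overlap between treatments, compare within a group holding replicates of both, adjusting for the two markers' first principal component. If the levels separate completely by treatment, first try timing molts in spare broods. Correction can erase real responses, so publish the uncorrected comparison too.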